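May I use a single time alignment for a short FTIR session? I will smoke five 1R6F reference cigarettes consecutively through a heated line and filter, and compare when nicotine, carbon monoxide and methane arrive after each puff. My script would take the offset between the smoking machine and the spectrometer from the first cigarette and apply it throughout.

A fixed alignment works when the delay stays constant between samples. IQOS sticks break that condition, with nicotine falling ever further behind the volatile gases during a run. You are smoking reference cigarettes, which do not develop that growing lag, so your script is suitable.

Measure the offset from the first cigarette's puff marker to its carbon monoxide response, subtract it from every channel, and compare arrival times at your usual constant flow. Build-up can weaken later signals, but smaller peaks alone do not call for realignment. Apply the one offset to all five cigarettes.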